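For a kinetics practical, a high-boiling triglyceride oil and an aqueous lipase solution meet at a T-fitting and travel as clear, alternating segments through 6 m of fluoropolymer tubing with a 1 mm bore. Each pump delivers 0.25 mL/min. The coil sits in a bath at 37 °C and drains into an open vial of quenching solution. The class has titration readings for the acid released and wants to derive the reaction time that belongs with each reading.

Most people would begin by dividing the coil volume by the combined pump rate, and here that is correct. The derivation shows what the calculation depends on.

First, treat the channel as a cylinder of inner radius r and length L, so that its volume is V = πr²L. A radius of 0.05 cm and a length of 600 cm give 4.7 mL.

Second, add the feeds, since both occupy the channel. The total flow is Q = 0.25 + 0.25 = 0.50 mL/min.

Third, assume that each portion of fluid keeps the volume it had at the pump. The segments then advance at a mean speed of Q/(πr²), and dividing the length by that speed gives t = πr²L/Q.

Fourth, examine that assumption. It fails when water segments enter an unpressurized coil above 100 °C. This is done on purpose when making ceria in a high-boiling solvent, because the reaction mixture alone clogs the tube, whereas steam appears to sweep the droplets onward. Vapor takes up far more room than the water it came from, so transit in such a reactor must be timed with a tracer.

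This bath is at 37 °C, far below the boiling point of either liquid. Hydrolysis releases no gas, and the clear segments carry no precipitate that needs sweeping out. The volume flowing through the coil is therefore essentially what the pumps deliver.

Fifth, substitute the numbers to obtain t = 4.7/0.50, or about 9.4 minutes. Include any appreciable tubing outside the stated 6 m, since the enzyme works until it is quenched.

Finally, subtract an enzyme-free blank from each titration and assign the result to that time. For further time points, change the coil length while holding both flows fixed, which preserves segment size, and apply the same formula.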